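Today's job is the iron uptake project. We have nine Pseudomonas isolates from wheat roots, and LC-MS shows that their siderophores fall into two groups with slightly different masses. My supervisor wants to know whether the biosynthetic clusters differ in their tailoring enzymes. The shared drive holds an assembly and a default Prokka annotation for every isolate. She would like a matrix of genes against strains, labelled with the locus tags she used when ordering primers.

The natural first move is to load the Prokka files into antiSMASH, since that keeps her tags. But Prokka finds RNAs first and drops coding sequences that overlap them, even when the RNA is a dubious tRNA on the other strand. If that took out a hydroxylase, I could end up explaining the mass difference with a deletion that does not exist. Turning on gene finding would not save me, because antiSMASH skips it for records that already have genes.

So I will start from the nucleotide FASTA for all nine:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir root1_out root1.fna`

Reference clusters get the same treatment, with their curated names retained. I will build the matrix from protein similarity and gene order, then attach her tags by coordinates and strand, marking calls that disagree.

For each blank, I will run tblastn and examine the expected position. A lone tRNA in a gene-sized space sends me to Prokka's log. I do not know how often this happens, so I need to check these particular genomes.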